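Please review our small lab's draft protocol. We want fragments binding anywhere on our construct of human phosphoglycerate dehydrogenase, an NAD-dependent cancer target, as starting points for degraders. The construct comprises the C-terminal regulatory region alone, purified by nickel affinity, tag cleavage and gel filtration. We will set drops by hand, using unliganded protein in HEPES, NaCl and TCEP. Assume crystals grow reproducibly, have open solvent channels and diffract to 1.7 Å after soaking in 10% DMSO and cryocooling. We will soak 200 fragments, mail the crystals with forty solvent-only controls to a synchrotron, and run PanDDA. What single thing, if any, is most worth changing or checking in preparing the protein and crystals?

A natural worry with phosphoglycerate dehydrogenase is that cofactor copurifies and occupies a pocket in supposedly unliganded protein. However, NAD binds in the catalytic part of the enzyme, which your construct lacks, so a stripping step would achieve nothing. Serine binds the regulatory domain of some bacterial versions, but as I recall the human enzyme lacks that feedback, and a weakly bound amino acid should be lost during your purification in any case.

The truncation could expose surfaces that are buried in the full-length protein, and crystal contacts can create artificial pockets. Some hits may therefore be useless for a degrader. That can only be judged once you see where they bind, and it belongs to normal hit follow-up. Since a degrader need not inhibit catalysis, the regulatory region is a legitimate target.

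The preparation itself raises little concern. Tag cleavage and gel filtration make interference from the tag or leached nickel unlikely, and HEPES, NaCl and TCEP are routine for soaking. The usual causes of failure are an unreliable crystal supply, blocked channels and damage from solvent or cooling, all of which your stated assumptions exclude. Hand-set drops may produce some variation between crystals, which matters because PanDDA compares closely matched maps. But reproducible growth, 1.7 Å diffraction and forty solvent-only controls should give an adequate ground-state model, and the many soaks in which nothing binds will add to it.

I see nothing in the protein or crystal preparation that warrants a change or an extra check. What remains is the ordinary screening risk that 200 fragments yield few useful hits on this region, and the screen is the most direct way to find out. Go ahead as drafted.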